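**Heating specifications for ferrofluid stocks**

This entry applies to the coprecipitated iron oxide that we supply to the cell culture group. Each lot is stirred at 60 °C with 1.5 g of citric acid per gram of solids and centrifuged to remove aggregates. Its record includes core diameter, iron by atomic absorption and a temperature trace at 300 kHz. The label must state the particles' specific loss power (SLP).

1. Base SLP on magnetic oxide mass. Our treatment can convert around half the iron into complexes and fragments that barely heat, and atomic absorption counts them all.
2. Seal a known volume of finished stock, freeze it at 250 K and measure moment to 5 T. Repeat for every lot, because etching varies.
3. Remove the water and holder signal, then take the zero-field intercept, m₀, of a linear high-field fit. This excludes the paramagnetic contribution.
4. Compute c = m₀/(σ × aliquot volume), which is in mg/mL when inputs are SI. Use σ ≈ 50 A·m²/kg for treated cores of 7–8 nm, since bulk values exaggerate SLP.
5. Multiply sample heat capacity by warming rate, correcting for background and losses. Divide this power by c × heated volume, expressed in grams, to obtain SLP.
6. Calculate F = 0.70c/(total iron concentration). Confirm that a citrate-free control gives about one, because this tests σ and the calibrations.
7. Record F, σ with its uncertainty, field amplitude and frequency, so that users can compare lots.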